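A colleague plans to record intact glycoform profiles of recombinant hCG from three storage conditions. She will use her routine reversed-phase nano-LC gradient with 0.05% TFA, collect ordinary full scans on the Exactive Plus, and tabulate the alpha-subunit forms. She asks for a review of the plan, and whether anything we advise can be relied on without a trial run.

TFA adducts will split her signal. She can rely on All Ion Fragmentation (AIF) at 10 eV cutting the adduct-to-parent ratio of abundant alpha forms about tenfold, and on halving or blending TFA leaving adducts. She cannot assume that AIF preserves glycoform proportions, or that in-source dissociation will work. She should therefore trial both against no dissociation, with column and source fixed, and adopt whichever helps most without sialic acid loss. If adducts still interfere, she should keep AIF and substitute 0.05% difluoroacetic acid, which nearly eliminates them, provided partial subunit co-elution is acceptable.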